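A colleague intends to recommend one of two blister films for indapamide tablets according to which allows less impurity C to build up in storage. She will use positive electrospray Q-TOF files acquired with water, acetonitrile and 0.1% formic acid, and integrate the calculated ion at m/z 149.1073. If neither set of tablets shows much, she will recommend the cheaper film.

This plan could favour the cheaper film simply by missing the impurity. Its signal may lie largely at 147.0917, leaving 149.1073 weak in both groups. She should extract both masses and choose the measuring ion from a freshly dissolved standard, checking it against the main UV peak. She must also match retention times, since the protonated aminoindole degradant gives 147.0917 as well and could inflate either film's result. The recommendation should wait until she has compared the films using the chosen ion at the standard's retention time.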